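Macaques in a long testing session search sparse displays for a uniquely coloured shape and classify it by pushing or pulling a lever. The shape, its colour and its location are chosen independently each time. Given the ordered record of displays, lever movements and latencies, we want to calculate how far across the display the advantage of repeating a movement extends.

Suppose each movement leaves an additive trace, retained by a factor λ per trial and weighted by target separation through g(d). Coding matches k trials back as R_k = +0.5 and mismatches as −0.5 gives H = Σ R_k λ^(k−1) g(d_k). Regress latency on H, comparing constant, same-location-only and exp(−d/σ) weights by AIC.

This sum assumes one spatial profile at every age, which lag one alone cannot verify. Older traces may transfer when the newest does not, although evidence is sparse. Therefore, also estimate different-location benefits for each of lags one to eight in a joint regression.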